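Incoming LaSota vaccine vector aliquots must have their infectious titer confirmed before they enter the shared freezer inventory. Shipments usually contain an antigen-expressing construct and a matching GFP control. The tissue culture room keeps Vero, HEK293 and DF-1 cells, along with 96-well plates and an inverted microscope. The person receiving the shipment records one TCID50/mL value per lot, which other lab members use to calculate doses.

1. Use adherent Vero cells in serum-free VP-SFM with glutamine, because infection produces recognizable damage there. HEK293 can show mere scattered rounding and underestimate titer, while infected DF-1 can look untouched.
2. Plate 15,000 cells per well in 100 µL. Next day, exchange the medium for 100 µL of tenfold dilutions, eight wells each, with 1 µg/mL TPCK-trypsin. Give mocks trypsin too, since it can alter cell shape.
3. Use the antigen construct as the positive control. GFP virus can form larger aggregates and make unsuitable cells seem adequate.
4. Keep plates at 37°C. On days 4 and 7, mark clumps of rounded cells or torn monolayers that mocks lack. Look carefully, since each missed well costs 0.125 log10.
5. Record log10(TCID50/mL) as x + S + 0.5 for this layout. Take x as the log10 reciprocal of the last all-positive dilution, and S as the total of positive fractions starting with that dilution.
6. For each unfamiliar construct, compare cells and media on triplicate plates, because few constructs have been checked. Choose early, clear damage with the highest titer and healthy mocks.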